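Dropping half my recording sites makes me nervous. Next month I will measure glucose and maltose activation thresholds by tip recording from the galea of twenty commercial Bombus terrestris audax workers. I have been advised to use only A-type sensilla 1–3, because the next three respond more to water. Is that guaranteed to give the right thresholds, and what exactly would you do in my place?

No, it is not guaranteed. It is a workable approach and the right default for your bees, but it has not been compared with correcting data pooled from all six positions.

The reason for it is solid. In these workers, sensilla 4–6 fire more to plain water than sensilla 1–3, and practical experience is that sorting does not separate those spikes from the main sugar neuron's. Keeping all six and subtracting a blank, or fitting a position term, assumes a constant background. Yet lactose, xylose and mannose above about 10 mM shut that firing down.

What the background does in a stimulating sugar is unsettled. It may come from a water-sensitive neuron that is inhibited as osmolarity rises, in which case a constant correction would misestimate your responses. Alternatively, the sugar neuron may itself fire to water and be inhibited only by certain sugars. Subtraction might then work, and exclusion could lose the more excitable sugar neurons. Under either explanation, sensilla 1–3 give you less water firing to confuse with the response you want.

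I would run it as follows.

1. Identify sensilla 1–3 and use those positions in all twenty bees.
2. Prepare each sugar at concentrations including 10, 100 and 1,000 mM, ending at 500 mM if solubility requires it.
3. Present demineralised water to each hair as well, since these positions are quieter but not necessarily silent.
4. Hold each contact for 2 s, and wait at least 3 min before the next.
5. Apply a 300–2500 Hz band-pass filter, and count spikes between 0.1 and 1.1 s after the contact artefact.
6. For each sugar, fit a mixed model with bee as a random effect and compare every concentration with water.

Report the lowest glucose and maltose concentrations that exceed water at post hoc p<0.05 as the activation thresholds of galeal sensilla 1–3.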